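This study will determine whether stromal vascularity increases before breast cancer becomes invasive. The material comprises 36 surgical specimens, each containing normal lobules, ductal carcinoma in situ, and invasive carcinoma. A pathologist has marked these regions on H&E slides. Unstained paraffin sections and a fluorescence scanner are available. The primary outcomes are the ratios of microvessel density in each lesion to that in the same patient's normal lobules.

Every validated vascular profile positive for CD36, CD31, or both will be counted once. Normal lobular capillaries often show only CD36, carcinoma vessels mostly show only CD31, and vessels around in situ disease span both patterns. CD31 alone could thus create an apparent progression by lowering the baseline. Adding von Willebrand factor would not repair this, and CD36 alone would undercount tumor vessels.

**Validation.** Evidence is mixed between laboratories, and the size of any undercount is uncertain. Before scoring, we will examine CD36-only structures for single-file erythrocytes, surrounding laminin, and continuity with CD31-positive vessels. This class will be included only if the pilot supports its vascular identity.

**Staining.** Both markers will occupy separate channels on one section, with vimentin to aid exclusion of CD31-positive plasma cells. CD31 will be titrated on lobular capillaries. Controls omitting primary antibody will determine thresholds.

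**Sampling.** Intralobular, interlobular, in situ-associated, and invasive tumor stroma will be outlined separately, because CD36 staining is far denser within lobules than between them. Fields will be placed systematically in each compartment without reference to CD31 hotspots.

**Scoring.** Adipocytes will be removed by morphology, and pericytes will be assigned to the vessel they surround. Density will equal (CD36-only + CD31-only + double-positive profiles) / compartment area. The proportion in each class will also be reported, since phenotype may change while density stays constant.

**Comparison.** Lesion-to-lobule ratios will be calculated within patients and summarized as geometric means with confidence intervals.

**Sensitivity.** For each compartment, we will calculate m = CD36-only vessels / all vessels. The inflation from using CD31 alone will be reported as (1 − m in lesion) / (1 − m in normal lobules). All analyses will be repeated across plausible thresholds. A CD36-only majority in lobules will not by itself count as a staining failure.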